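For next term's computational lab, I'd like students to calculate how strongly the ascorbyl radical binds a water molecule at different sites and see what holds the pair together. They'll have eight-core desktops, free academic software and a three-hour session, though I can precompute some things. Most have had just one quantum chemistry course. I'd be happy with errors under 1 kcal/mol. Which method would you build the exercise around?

I would build it around ωB97M-V/def2-TZVPD in ORCA, with precomputed DLPNO-CCSD(T) local energy decomposition (LED) results to explain the binding. ORCA is free for academic use, the DFT single points should take minutes on eight cores, and errors under 1 kcal/mol are a realistic expectation. Ascorbyl is a radical anion, so use charge −1 and multiplicity 2, and keep the diffuse functions.

1. Before term, optimize four or five complexes with ωB97X-D3/def2-TZVPD, placing water at the oxygens that carry the charge and at the side-chain hydroxyls. Keep one radical conformer throughout so that internal hydrogen bonds don't confuse the comparison.

2. Precompute counterpoise-corrected DLPNO-CCSD(T) energies with TightPNO, ideally extrapolated from aug-cc-pVTZ and aug-cc-pVQZ, and run LED at triple zeta. This also verifies your accuracy target.

3. Give the first 40 minutes to plotting the spin density and electrostatic potential, and have students predict the best site.

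4. Allow 80 minutes for each pair to run two sites from templates, using RIJCOSX and TightSCF. They subtract the fragment energies from the complex energy, check that ⟨S²⟩ is near 0.75, and pool results.

5. Spend the last hour comparing with the benchmarks and LED terms in a prepared spreadsheet. Expect electrostatics to dominate the attraction, with a smaller dispersion contribution.

If students should generate the decomposition themselves, HFLD is a cheaper route than full LED, but it could miss your target for a charged radical, so test it against your benchmarks first. Only its dispersion step needs the quasi-restricted determinant whose energy is printed, so by default add the dispersion to the UHF interaction energy, and compare restricted references if spin contamination is strong. Open-shell SAPT0 in Psi4 gives more intuitive components, though I would trust it only for trends.

Time one full run on a lab desktop and keep finished outputs for anyone whose job fails. Remind students that these are gas-phase interaction energies, and binding in liquid water is much weaker.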